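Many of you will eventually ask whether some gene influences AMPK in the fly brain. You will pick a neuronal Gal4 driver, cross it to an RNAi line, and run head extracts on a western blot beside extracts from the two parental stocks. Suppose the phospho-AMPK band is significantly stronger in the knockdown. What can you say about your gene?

You can say very little so far. Simply making neurons express a hairpin can double or triple that band. Neither parent drives one, and another hairpin against your gene could mislead you identically.

Give the same driver a matched hairpin against something flies lack, such as luciferase. Raise and blot those flies with your knockdowns. Divide the knockdown signal by theirs, and test that ratio. Because the artifact's size is not well established, also drive two or three unrelated hairpins. Your gene becomes a convincing candidate when it stands clearly above them all.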